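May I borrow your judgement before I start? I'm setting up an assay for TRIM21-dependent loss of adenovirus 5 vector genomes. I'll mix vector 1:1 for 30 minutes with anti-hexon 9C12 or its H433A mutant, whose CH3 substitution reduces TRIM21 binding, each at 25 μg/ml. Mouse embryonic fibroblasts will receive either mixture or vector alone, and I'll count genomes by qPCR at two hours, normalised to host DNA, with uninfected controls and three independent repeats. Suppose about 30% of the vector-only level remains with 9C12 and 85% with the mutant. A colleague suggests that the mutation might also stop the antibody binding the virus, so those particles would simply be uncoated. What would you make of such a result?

I'd read that as good evidence that 9C12 drives loss of vector genomes largely by recruiting TRIM21. You lose 70% with the normal antibody and only 15% with the mutant, so the substitution removes roughly four-fifths of the effect.

Could the mutant simply be failing to coat the virus? For that to happen, the change would have to disturb the hexon-binding sites, which are formed by the variable domains at the tips of the Fab arms. His433 sits on an exposed CH3 loop at the far end of the molecule, where TRIM21 docks. Those domains fold independently, and your two antibodies have identical variable regions, so I can't see a credible route from that one alanine to lost hexon binding.

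Then there's the amount. At 25 μg/ml, IgG is about 170 nM, or about 80 nM if that's halved on mixing. With two arms binding a capsid covered in repeated hexons, even a modest shift in affinity should hardly alter coating. I'd expect both sets of particles to be coated alike, which is what makes the mutant such a useful control: any effect of the coat itself on attachment or uptake is shared.

As for the remaining 15%, it could reflect residual TRIM21 binding or ordinary qPCR variation, since it amounts to only about a quarter of a cycle. I'd go ahead with the assay as you've designed it.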